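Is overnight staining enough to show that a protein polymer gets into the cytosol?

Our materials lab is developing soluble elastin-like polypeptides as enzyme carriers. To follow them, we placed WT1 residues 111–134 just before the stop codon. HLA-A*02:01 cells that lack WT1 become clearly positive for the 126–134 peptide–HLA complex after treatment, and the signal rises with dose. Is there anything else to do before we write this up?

Yes, rebuild the reporter. Its exposed end is already the epitope's finished C-terminus, so polymer that never enters a cell could still load HLA, dose dependently. Move the stop codon 13–16 native residues downstream, after residue 147–150. That blocks direct binding while giving the proteasome enough tail to remove, whereas six or fewer would probably silence the reporter.

This guidance rests on one antibody-fused epitope, so test a few lengths on your polymer. Use whichever gives the most signal after 18 hours at 37 °C while giving none after 3 hours at 4 °C.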